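A fruit fly made to overproduce an enzyme in its clock cells may shift its activity between day and night. Unrelated proteins can do this too, possibly because making any extra protein strains the cell. The parental flies used as controls make none, so the shift looks specific.

Similarly, acid and base fed into a shallow well to switch a surfactant on and off produce vortices that seem driven by surface tension. Yet vortices appear even when no surfactant can form, possibly through buoyancy. In both cases, the means of supplying an agent has effects of its own.

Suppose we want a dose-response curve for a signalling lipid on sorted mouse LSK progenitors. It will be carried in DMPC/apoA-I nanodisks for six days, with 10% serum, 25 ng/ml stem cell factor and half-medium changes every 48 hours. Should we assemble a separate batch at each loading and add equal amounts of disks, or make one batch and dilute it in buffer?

Dilution changes the agent and its vehicle together, so anything the vehicle does enters the curve. The disks correspond to the fly's protein burden and the well's feeds, and the zero-dose wells would lack them entirely.

The analogies cannot give the direction, but it is known for these cultures. Empty disks raise both total cells and absolute LSK numbers, by an unknown mechanism and without detectable β-catenin stabilization. HDL's suppression of progenitors in fat-fed mice does not predict this. An inactive lipid could therefore appear to promote growth.

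Choose separate batches, including one with no cargo. Hold carrier lipid, apoA-I, residual detergent and feeding constant, and keep buffer wells too. Multiply viable counts by the LSK fraction to obtain LSK numbers. Within each experiment, divide empty disks by buffer for the carrier's effect, and plot each loading relative to empty disks.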